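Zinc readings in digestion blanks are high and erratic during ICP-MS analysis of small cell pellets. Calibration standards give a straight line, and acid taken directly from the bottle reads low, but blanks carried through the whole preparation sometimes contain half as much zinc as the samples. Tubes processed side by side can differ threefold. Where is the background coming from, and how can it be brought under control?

The zinc is most likely coming from tubes, caps or handling. Clean acid and a linear calibration largely clear the reagent and instrument, while threefold differences between neighboring tubes suggest contact contamination.

1. Tubes and caps are the first suspects, especially with hot acid. Use PFA or metal-free polypropylene without rubber seals or colored caps. Soak in 10% nitric acid overnight or longer, rinse three to five times with ultrapure water, and dry covered.
2. Gloves, tips and dust come next. Nitrile and latex both shed zinc, so rinse gloves, avoid touching rims, acid-rinse tips, and keep tubes covered in the heating block.
3. Other additions, such as peroxide, dilution water or wash buffer, may contribute, although usually more uniformly. Test each directly.

To locate the source, run five blanks each of acid left cold in untreated tubes, acid heated in untreated tubes, acid heated in washed tubes, and the full procedure in washed tubes. The step where the scatter appears identifies the culprit. Reread a high blank after a long rinse to exclude carryover.

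Then collect, digest and dilute in one cleaned tube, using about 100 to 200 µL of acid. Aim for blanks below 10% of the sample signal, pooling pellets if necessary. Subtracting the present blanks won't rescue existing data reliably, because each tube's contamination differs.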